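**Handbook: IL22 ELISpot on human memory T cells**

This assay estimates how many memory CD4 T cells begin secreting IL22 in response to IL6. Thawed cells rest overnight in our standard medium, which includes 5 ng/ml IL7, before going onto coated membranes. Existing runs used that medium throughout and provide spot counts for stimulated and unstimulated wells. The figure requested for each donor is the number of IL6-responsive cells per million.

1. Wash the rested cells thoroughly and dilute all reagents in IL7-free medium. IL7 may yield few spots alone yet help IL6 push cells over the detection threshold. Background subtraction cannot remove those extra spots.
2. Plate IL6 at 0, 1, 10 and 50 ng/ml, both without IL7 and with 5 ng/ml restored. The lower doses matter because a saturated response can conceal enhancement.
3. Give both sets a positive control, and count live cells in matching uncoated wells at harvest. Cells harmed by deprivation also make fewer spots.
4. Subtract each set's unstimulated count from its stimulated counts. The IL7-free result estimates what IL6 does alone. The net count with IL7 minus the net count without it measures the interaction.
5. Repeat this per million viable cells and across donors. The synergy has support from only one mouse lymphoma line, so it needs confirming here.
6. If viability or the positive control falls without IL7, shorten the incubation or use the lowest protective dose, and label the frequency as conditional on IL7.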